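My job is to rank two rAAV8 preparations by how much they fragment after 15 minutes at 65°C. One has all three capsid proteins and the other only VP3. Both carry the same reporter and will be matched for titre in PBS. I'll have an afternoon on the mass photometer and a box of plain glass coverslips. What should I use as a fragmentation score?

I'd be comparing particles with different exteriors by watching them land. If touching down and leaving creates false small events, the less adhesive particle will seem to have more debris.

With rAAV8, broad counts below 2 MDa do accompany unbinding. Heated ordinary capsids stop letting go, probably because exposed VP1/VP2 ends grip the glass. VP3-only capsids keep unbinding, so I'd wrongly call them fragile, although both melt near 74°C.

So raw low-mass counts won't do as a score, even after subtracting buffer, which has no capsids to unbind. I'll plot signed histograms for both variants, heated and untreated, and see whether the spreads either side of zero follow the fraction of capsid events that are departures. Genome-sized peaks will get a nuclease test. The ranking itself will come from protein that sediments more slowly than intact empty or DNA-tethered capsids, measured by sedimentation velocity at 230 and 260 nm to tell it from released DNA.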